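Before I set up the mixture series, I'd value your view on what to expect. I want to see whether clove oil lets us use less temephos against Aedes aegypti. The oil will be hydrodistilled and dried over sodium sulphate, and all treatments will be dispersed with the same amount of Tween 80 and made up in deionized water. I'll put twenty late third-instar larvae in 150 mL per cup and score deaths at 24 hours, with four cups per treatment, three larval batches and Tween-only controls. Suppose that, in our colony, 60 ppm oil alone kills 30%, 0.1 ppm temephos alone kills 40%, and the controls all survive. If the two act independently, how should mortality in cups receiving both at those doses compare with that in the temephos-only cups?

I start with what independence means for survival. A larva has a 70% chance of surviving the oil and a 60% chance of surviving temephos, so its chance of surviving both is 0.7 × 0.6, or 42%. With no control deaths, I have no background correction to make.

I do wonder whether the oil could acidify deionized water, which has almost no buffering, and kill larvae that way. The pH would have to fall below roughly 4, because Aedes aegypti larvae are very tolerant of acid. Clove oil is mostly eugenol, a weak phenolic acid with a pKa near 10, and 60 ppm is under 0.4 mM. That supplies fewer protons than the carbon dioxide absorbed from the air, which typically leaves such water near pH 5.5 to 6. Drying the oil removes any carried-over distillation water, and 0.1 ppm temephos is far too little to matter. I can set acidity aside.

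I also consider whether Tween could hold some of either compound in micelles and reduce exposure. It could, but the amount is the same in every cup, so that effect is already built into the 30% and 40% figures. To upset the prediction, the oil would have to change temephos availability substantially, and I see no strong reason to expect that from this small addition.

I would therefore expect about 58% mortality in the combination cups against 40% with temephos alone, which is 18 percentage points higher, or 1.45 times as much. That is about 11 or 12 dead per cup instead of 8, because the oil kills 30% of the larvae that temephos would have spared. This increase needs no synergy, and only mortality convincingly above 58% would suggest more than independent action. Even independence would let you reach a given kill with less temephos, and your mixture series will show how much less.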